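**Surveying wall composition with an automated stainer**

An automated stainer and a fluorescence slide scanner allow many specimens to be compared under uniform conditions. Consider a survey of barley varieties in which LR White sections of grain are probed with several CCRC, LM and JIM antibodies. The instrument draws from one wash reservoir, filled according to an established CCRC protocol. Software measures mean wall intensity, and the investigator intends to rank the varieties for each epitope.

Conditions must be uniform across specimens for each antibody, but different antibodies may need different buffers. CCRC recipes commonly include 500 mM NaCl, which can leave LM and JIM labeling faint or variable. The scanner records that variation as though it belonged to the grain.

The survey is therefore divided into two runs, both buffered with 10 mM potassium phosphate at pH 7.2. The CCRC run retains 500 mM NaCl. For the LM and JIM run, both the wash reservoir and the secondary diluent contain 100 mM NaCl, and the lines are flushed beforehand. Both recipes are reported.

When the rat LM and JIM probes are weak and the mouse CCRC probes strong, salt should be examined before the anti-rat reagent is replaced. A control stained only in high salt cannot distinguish these causes. Instead, consecutive sections, positive tissue and no-primary controls are processed at both concentrations with everything else fixed. Restored specific signal implicates salt. This check is worthwhile because the practice derives from one laboratory's unquantified experience with Arabidopsis.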